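A hasty analyst, seeing little labeling of ketones in river organic matter, might decide that the sample contains few. Yet a large excess of labeling reagents gives almost as weak a signal as too little. The cause is unknown, and only a dose series reveals the productive middle.

An enamel researcher can be misled in the same way. A peptide coating able to guide crystal growth looks useless in a highly supersaturated solution, probably because mineral forms indiscriminately. In neither case does failure under forceful conditions establish failure under gentle ones.

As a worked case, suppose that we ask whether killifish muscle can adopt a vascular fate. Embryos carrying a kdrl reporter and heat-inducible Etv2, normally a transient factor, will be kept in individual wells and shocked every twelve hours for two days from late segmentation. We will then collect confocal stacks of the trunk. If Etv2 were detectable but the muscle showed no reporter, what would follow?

Only one demanding regimen has been sampled, and it could lie beyond the productive range. Repeated induction matches the excess reagent or mineral, and dark muscle matches the falsely negative assay. Calling the tissue incapable of conversion might discard a real response.

We could say only that this schedule failed. Four such pulses remove the ectopic kdrl:GFP that one produces in zebrafish, so suspect the same in killifish. Try single shocks at several ages, then compare one, two and four with matched ages and heated controls lacking the inducible transgene. Because cultured human cells can convert during several days of continuous ETV2, also test sustained induction if possible, with and without withdrawal, before judging the muscle.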